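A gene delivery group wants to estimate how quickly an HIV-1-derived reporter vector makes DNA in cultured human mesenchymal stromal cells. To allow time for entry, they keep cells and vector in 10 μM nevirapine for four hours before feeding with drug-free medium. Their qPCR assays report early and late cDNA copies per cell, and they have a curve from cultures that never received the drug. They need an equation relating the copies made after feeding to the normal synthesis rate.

New cDNA comes from particles that remain competent and are actually working. Feeding guarantees neither condition, so the slope afterward cannot be assumed to equal the normal rate.

1. Account for survival. With decay rate d, a fraction exp(−dT) survives a pause of length T. Taking an illustrative 0.3 per hour leaves about 30% after four hours. The waiting pool shrinks even as entry adds to it.

2. Account for remaining drug. At concentration C, the relative rate is about 1/(1 + C/K), with K near 0.1 μM. Retaining 1% of the dose halves synthesis, and retaining 10% cuts it about elevenfold.

3. Multiply the factors. For particles stalled throughout, relative output is roughly exp(−dT)/(1 + C/K), or 0.15 with 1% retention. Predict a flat or slow rise, with late products most affected.

4. Leave recovery unknown. This matters most, because setting C to zero and correcting only for decay can still predict too much DNA. The reason is unresolved. For the early, roughly linear phase, write D(t) = D(0) + v × f × max(0, t − L). Here D is copies per cell, t is time since feeding, v is the initial untreated slope, f is relative recovered activity and L is a lag. Treated cultures reveal only the product v × f, so v must come from untreated cells.

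5. Measure the unknowns. Feed untreated, temporarily treated and continuously treated cultures on the same schedule, using the last to measure leakage. Assay both products at feeding, hourly and much later, which distinguishes postponement from loss. Use one untreated denominator, since scaling each curve to its maximum hides the deficit.

6. Challenge the fit. Examine residuals after feeding separately, and predict a pause length excluded from fitting. Vary dose and washing too. Gains from washing suggest carryover, while worse recovery after longer pauses suggests particle loss.

Support for slow recovery is limited and comes from 293T cells. Stromal cells may differ, but treat feeding as a common start only if L is near zero and the slope is comparable to v.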